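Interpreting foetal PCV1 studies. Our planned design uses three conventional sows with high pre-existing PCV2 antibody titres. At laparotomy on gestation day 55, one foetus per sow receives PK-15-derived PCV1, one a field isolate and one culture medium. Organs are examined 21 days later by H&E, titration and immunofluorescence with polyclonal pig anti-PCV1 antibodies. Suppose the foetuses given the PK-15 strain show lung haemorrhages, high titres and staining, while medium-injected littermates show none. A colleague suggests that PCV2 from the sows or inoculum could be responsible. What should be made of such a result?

Each readout responds to something different. H&E shows damage whatever its cause, titration detects infectious virus, and immunofluorescence detects antigen recognised by the pig serum. Polyclonal anti-PCV1 antibodies can cross-react with PCV2, particularly through the conserved Rep protein, so staining alone cannot name the virus. The question is whether PCV2 has a plausible route to these particular foetuses.

The sows are an unlikely source. High antibody titres indicate previous exposure or vaccination and make transplacental infection less likely, though not impossible. Maternal virus would also have no reason to select the PK-15-inoculated foetus in each litter while sparing its medium-injected littermate, which shared the uterus, surgery and injection. Those controls also argue against needle trauma and nonspecific staining. Maternal antibody would not hide infection in them, since it does not cross the pig placenta.

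The inoculum deserves separate consideration because plain medium does not control for its contents. However, the circovirus that persistently infects PK-15 cells is PCV1, so PCV2 would require an additional contamination event, for which nothing here gives evidence. If PCV1 were doing nothing and PCV2 were responsible, titres and staining might still be positive, but the pathology should look different. PCV2 inoculated at mid-gestation replicates most heavily in the heart and typically produces oedema, congestion and an enlarged liver within three weeks. Lung haemorrhage as the main finding, with virus concentrated there, would fit that explanation poorly.

The result is best read as evidence that the PK-15-derived PCV1 replicates in mid-gestation foetuses and is the likely cause of the lung lesions. PCV2 is an improbable explanation, and type-specific PCR on the stock and stored lung and heart would readily settle the colleague's remaining doubt. The conclusion applies to this strain after direct foetal inoculation, and does not establish natural transplacental transmission or similar behaviour by field strains.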